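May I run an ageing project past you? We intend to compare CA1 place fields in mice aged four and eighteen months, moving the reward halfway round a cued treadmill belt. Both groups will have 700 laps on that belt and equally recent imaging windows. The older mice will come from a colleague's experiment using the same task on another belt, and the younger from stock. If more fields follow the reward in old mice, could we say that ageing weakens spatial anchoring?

Your groups are matched for practice in the test setting, but differ in what came before it. Animals carry learning from one setting into the next, so a difference in biography can masquerade as a difference in biology.

The test belt will be the young animals' first environment and the old animals' second. Any goal bias due to that order would be charged to age, exaggerating a deficit or creating one.

Such a bias can occur: on a second belt, goal-referenced cells can predominate even after training equals that on the first. The finding has a small evidence base, and other labs' results are mixed, so measure it on your treadmill before making the claim.

Give half the young mice your colleague's belt and schedule first. Take their reward-move baseline there, then test on your belt at first exposure and after matched laps, using about 100 laps per block. Keep the other half on one belt with equally many tests. A continuing bias confined to the transferred mice would show that history can imitate your ageing result. For the age comparison itself, use groups with identical belt and reward histories, ideally on their first belt at their first reward move.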